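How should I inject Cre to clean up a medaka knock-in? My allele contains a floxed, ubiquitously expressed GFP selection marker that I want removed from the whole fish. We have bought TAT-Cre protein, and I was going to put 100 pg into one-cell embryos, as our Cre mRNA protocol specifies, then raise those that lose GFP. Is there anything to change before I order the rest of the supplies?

Budget for ten to twenty times more protein. In zebrafish, your dose supplies too little Cre for detectable excision, and 0.5 ng mostly produces mosaics. Around 1 ng fully converts most healthy larvae, though that nominal figure might really be nearer 2 ng. Going to 10 ng leaves about half dead or malformed.

Try 2 nL at 1 µg/µL into the cell. Since medaka and your batch may behave differently, compare 0.5, 1, 2 and 5 ng with mock-injected siblings. Pick the dose yielding the most healthy, GFP-free carriers, raise those, and confirm excision in their offspring by PCR.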